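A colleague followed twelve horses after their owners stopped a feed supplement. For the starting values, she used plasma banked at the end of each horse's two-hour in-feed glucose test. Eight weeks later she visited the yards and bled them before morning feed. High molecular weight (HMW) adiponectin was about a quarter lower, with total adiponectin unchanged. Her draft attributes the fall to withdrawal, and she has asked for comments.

A fall like this can arise whenever the first sample follows a glucose meal and the second is taken at rest. The meal pushes HMW adiponectin up, often by 20–50%, with little movement in total adiponectin. Her starting values were therefore probably inflated, possibly by enough to explain the entire decline. She should retrieve plasma drawn just before the original test meal, assay it, and recalculate each horse's change using only resting values. If none was kept, the draft must say that withdrawal cannot be distinguished from sample timing.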